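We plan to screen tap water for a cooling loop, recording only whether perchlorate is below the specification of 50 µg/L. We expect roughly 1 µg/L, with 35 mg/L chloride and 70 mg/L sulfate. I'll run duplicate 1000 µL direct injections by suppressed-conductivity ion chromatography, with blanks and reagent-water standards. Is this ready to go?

A big dose of untreated sample can carry enough other material to weaken its own signal, as when extra DNA extract reportedly inhibits a nanopore library through its buffer. Your anions may well do so, by putting perchlorate on the tail of their peak. Near 1 µg/L, readings can be 30–50% low, and worse with more volume or less analyte. Labs vary, so you would check recovery if a reading sat just below a limit.

But your threshold is fifty times the expected level. Doubling a reading of 1 µg/L still leaves an easy pass, and the proportional loss shrinks at higher concentrations, so water at 50 couldn't masquerade as 1. Run the screen as written.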